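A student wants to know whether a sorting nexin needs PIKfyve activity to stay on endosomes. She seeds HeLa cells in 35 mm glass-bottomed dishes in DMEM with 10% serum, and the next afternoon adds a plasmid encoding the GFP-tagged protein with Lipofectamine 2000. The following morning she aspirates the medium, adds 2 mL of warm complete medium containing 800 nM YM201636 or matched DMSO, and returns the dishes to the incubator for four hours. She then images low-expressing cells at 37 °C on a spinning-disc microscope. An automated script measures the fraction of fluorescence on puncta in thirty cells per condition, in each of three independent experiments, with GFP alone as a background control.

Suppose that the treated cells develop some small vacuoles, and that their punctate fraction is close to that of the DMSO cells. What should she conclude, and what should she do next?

An unchanged punctate fraction argues for independence only if the relevant lipids were actually depleted. The customary 800 nM dose of YM201636 is not a guarantee of that, since its effect depends on the cell type, medium and exposure. Here it must act for four hours on transfected HeLa cells in 10% serum, where protein binding could lower the free concentration. The small vacuoles suggest that the drug is doing something, but strong inhibition for that long would usually produce conspicuous swelling. Partial inhibition is therefore plausible, though vacuole size is only a rough guide, and the remaining PI(3,5)P2 or PI5P might suffice to retain the nexin.

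Overexpression is a less persuasive explanation because she selects dim cells. Live imaging avoids fixation artefacts, and nothing described involves washing out this reversible inhibitor before acquisition. A script tuned to spots could miss large rings, but the vacuoles are small, and that error would tend to create an apparent loss rather than hide one. Three experiments should reveal wholesale release, although they may not resolve a modest shift. The protein could also truly be independent, held by PI3P as many sorting nexins are, and these data cannot separate that from incomplete depletion.

For now she should conclude only that the protein stays on puncta under this treatment. She should repeat the experiment with an added arm of about 100 nM apilimod, a more potent and chemically distinct PIKfyve inhibitor, confirming pronounced vacuolation in the very cells she scores and counting fluorescence on vacuole rims as membrane-bound. Release into the cytosol would suggest that the first treatment was too weak. Persistence on the membranes of heavily vacuolated cells would be good evidence that the nexin does not need PIKfyve activity to stay there.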